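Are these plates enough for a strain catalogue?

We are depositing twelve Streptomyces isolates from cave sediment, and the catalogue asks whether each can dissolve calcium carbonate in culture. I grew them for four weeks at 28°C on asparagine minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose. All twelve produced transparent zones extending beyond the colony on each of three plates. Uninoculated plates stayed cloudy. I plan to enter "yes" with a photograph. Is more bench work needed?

Best answer: No, you can make those entries now.

The time to worry about this recipe is when an isolate fails to clear it. Glucose can suppress dissolution by cave Streptomyces on minimal agar, even though it can help on dilute nutrient agar. A screen with sugar throughout may therefore miss most dissolvers, and its negatives need testing on sugar-free minimal carbonate agar alongside the glucose version.

All twelve of your isolates made halos, however. You have no negatives among which a dissolver could be hiding, and a sugar-free plate could not change any answer to the catalogue's question. Finish in the ordinary way.

1. Photograph each isolate beside an uninoculated plate of the same age, with a scale and a strain label. The cloudy control shows that the medium did not clear by itself.
2. Record growth and clearing as separate observations, and note that the three plates agreed.
3. Write down the complete recipe, including the carbonate and glucose concentrations. Name asparagine as the nitrogen source, because someone substituting an ammonium salt could get additional acidification during growth.
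4. Give the incubation time and temperature so that users of the strains can repeat the test.
5. Enter each isolate as positive for calcium carbonate dissolution under those conditions.

Keep the wording to what you observed. The halos do not identify the mechanism, tell you how these strains would behave on another medium, or establish that they dissolve rock underground. Nor do twelve deposited strains necessarily represent the whole sediment community. The catalogue asks only whether each can dissolve carbonate in culture, and your plates show that each can.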